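A yeast geneticist would assume that two strong DNA nicks, one on each side of a repeated gene, add the most copies. Yet a strong nick with a weaker partner can add more, possibly because simultaneous breaks obstruct repair.

Lung organoid growers meet something similar. Their most forceful recipe for making gas-exchanging cells gives excellent markers but, inexplicably, can leave clumps that resist separation into live cells. Both fields do better by easing off.

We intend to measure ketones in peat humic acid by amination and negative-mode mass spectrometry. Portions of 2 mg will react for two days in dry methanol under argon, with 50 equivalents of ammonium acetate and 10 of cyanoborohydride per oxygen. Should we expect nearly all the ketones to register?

The plan relies on one heavy dose, and effort beyond an optimum lowers output. The two reagents match the paired nicks or the forceful medium, and amines match the copies or live cells. The peat may therefore look poorer in ketones than it is.

In river organic matter, cutting 50/10 to 10/2 roughly doubles nitrogen-containing signal, though conversion stays partial. The cause is unknown, and for peat this remains a suspicion. Unlike the yeast remedy, lower both partners, since their separate effects are untested.

1. Run 2/0.4, 10/2 and 50/10 equivalents with reagent-free controls.
2. Acidify for extraction in a fume hood, because hydrogen cyanide can evolve.
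3. Adopt the dose giving the most nitrogen-containing signal and extracted nitrogen.
4. If conversion is insufficient, try a week's reaction, watching for carbon loss.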